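When a little activity is enough to produce the full result, the result cannot tell you that activity has fallen. Blood platelets illustrate this. Mildly inhibiting their motor protein, myosin, halves their pulling force, yet they spread into normal shapes, probably because shape demands so little of the motor.

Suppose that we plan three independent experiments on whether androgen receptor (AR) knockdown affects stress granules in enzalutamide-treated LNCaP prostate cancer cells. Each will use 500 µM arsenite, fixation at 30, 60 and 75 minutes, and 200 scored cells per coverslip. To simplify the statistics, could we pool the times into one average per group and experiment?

Before choosing an analysis, ask whether this easily completed response could register a partial loss.

| Platelets | Prostate cells |
|---|---|
| Myosin is partly inhibited. | AR is knocked down. |
| Force falls. | Support for assembly falls. |
| Shape stays normal. | Granules form under heavy stress. |

Above about 100 µM arsenite, AR's effect disappears, probably because general stress overrides it. Pooled or separate, these counts would wrongly suggest no role. Platelets call for a finer measurement, whereas here the remedy is a gentler stimulus.

Enzalutamide, given at 10 µM for 24 hours, sensitises the cells to about 20 µM arsenite, which induces no granules alone. Test 0, 10, 20, 50 and 100 µM in control cells, and adopt the lowest dose that gives clear granules with enzalutamide while vehicle wells stay at background.

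Then analyse the times separately, with each experiment as one replicate. Knockdown causes a delay, visible at 30 and 60 minutes and fading by 75, so pooling would dilute it. Specify the early comparisons in advance, and use the last to check for catch-up.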